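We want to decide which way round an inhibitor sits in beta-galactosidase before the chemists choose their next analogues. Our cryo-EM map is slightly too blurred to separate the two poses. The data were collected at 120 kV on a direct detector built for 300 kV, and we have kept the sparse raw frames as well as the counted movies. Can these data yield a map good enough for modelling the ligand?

They may, if you recount the electrons. Each electron leaves charge in N connected pixels, which you find by thresholding gain-corrected frames. Compact deposits surround the entry point, so their sub-pixel centroids serve well.

Now suppose a fraction f of the charge lands a distance d away, probably through backscattering. The centroid moves by fd, while the peak stays near the entry. For large events, the brightest pixel therefore beats the centroid.

Yet any misplaced point contributes full noise power at high frequencies with little signal. Treating all N pixels as equally plausible entries gives each an expected count of 1/N. This approximation preserves one count per electron, damps that noise and works better than either point.

Hence, add 1/N per pixel when N ≥ 5, and keep centroids otherwise. The cutoff and ranking rest on one detector model, so compare against plain centroids with alignments fixed, using SNR = 2FSC/(1 − FSC), where FSC is the half-map Fourier shell correlation.

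Then reprocess from motion correction before fitting both poses. Expect a few tenths of an ångström at best, which may leave the choice unresolved.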